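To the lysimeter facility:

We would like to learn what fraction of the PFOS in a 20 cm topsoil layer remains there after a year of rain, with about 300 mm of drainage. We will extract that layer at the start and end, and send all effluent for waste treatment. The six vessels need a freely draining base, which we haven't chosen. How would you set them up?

Any granular base adds a large surface, and such surfaces can accumulate dilute compounds on their way out. Our standard quartz sand does so with PFOS, whose passage is slowed at air-water interfaces by roughly 65 mm of drainage per centimetre. That can conceal much of a year's leaching when the answer comes from the collection bottle.

Your answer comes from the topsoil itself. PFOS that has left it counts as gone, whether it stops in the sand or reaches the waste drum, so its division between those two cannot change your result.

We will therefore use our usual 5 cm of washed coarse sand over a perforated plate. Sample the full topsoil depth on both occasions, multiply concentration by dry soil mass, and divide the final inventory by the initial one.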